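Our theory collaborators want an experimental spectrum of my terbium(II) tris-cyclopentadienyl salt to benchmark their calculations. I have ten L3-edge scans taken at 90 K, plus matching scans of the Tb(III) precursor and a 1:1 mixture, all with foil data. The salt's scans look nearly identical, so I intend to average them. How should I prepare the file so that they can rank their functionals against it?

Establish that the scans belong to Tb(II) before averaging, or your collaborators may rank functionals against the wrong species. Your ion is 4f⁸5d¹, so oxidation moves its main peak by 1 eV at most. Similar-looking scans can hide that change.

Calibrate and normalize everything, then take second derivatives on a shared grid. Smooth all spectra equally, just enough that the precursor's features repeat between scans. Find its extra minimum 2–3 eV below the absorption maximum. This marks a shoulder that reduction removes.

Make sure the mixture shows a weaker version. Then inspect early and late scans of the salt at comparable noise, and average only those lacking the minimum. If it is present from the start, you need a fresh sample.

Confirm that the averaged peak lies slightly below the precursor's. When you can, check that air exposure moves it to the trivalent position.

Send the average with the precursor spectrum and smoothing settings, labeled predominantly divalent, since no detection limit is established. Tell them that the shoulder's 2p→5d assignment is tentative.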